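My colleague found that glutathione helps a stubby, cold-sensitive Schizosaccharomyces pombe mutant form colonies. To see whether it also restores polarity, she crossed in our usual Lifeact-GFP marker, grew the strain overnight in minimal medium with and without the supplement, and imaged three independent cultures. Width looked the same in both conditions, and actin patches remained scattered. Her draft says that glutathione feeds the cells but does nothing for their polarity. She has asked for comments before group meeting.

The conclusion is premature, because every imaged cell expressed Lifeact. This reporter alters actin dynamics and can partly correct mutant shape, leaving the supplement little to improve. Scattered patches do not clear the reporter, since shape can recover while patches stay dispersed. The evidence for masking comes from a single mutant, so she should test it in hers.

1. Start with untagged cells. Stain with calcofluor and separately score width at the septum, septum curvature, septum number and staining intensity. Measure growth in those cultures too, because a benefit on plates may be absent overnight in liquid.

2. Image all eight combinations of wild type or mutant, reporter or none, and supplement or none. This is the decisive comparison, and growth data cannot replace it. If the untreated mutant looks more normal when tagged, Lifeact is suppressing the defect.

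3. For each biological replicate, calculate rescue = untreated width − treated width, then masking = untagged rescue − tagged rescue. Report a confidence interval. If the reporter shifts baseline or response, use untagged cells and stain actin with phalloidin.

4. Delete a glutathione-degrading enzyme, such as the dipeptidase, and measure growth across twofold dilutions. Needing more supplement points to breakdown products, while stronger rescue points to intact glutathione. No change is ambiguous, because other breakdown steps may suffice.

5. Repeat the imaging in that background at an effective dose, since a shape response may appear only when degradation is impaired and the reporter is absent. Include untreated double mutants, as the deletion alone can improve morphology.

6. Supply the breakdown products and, separately, delete the importer. If intact glutathione acts inside cells, the products should rescue poorly and importer loss should abolish rescue.

If clearly defective untagged cells grow better without structural improvement, the reporter does not explain her negative result. If masking does appear, it does not prove that Lifeact and glutathione share a mechanism.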